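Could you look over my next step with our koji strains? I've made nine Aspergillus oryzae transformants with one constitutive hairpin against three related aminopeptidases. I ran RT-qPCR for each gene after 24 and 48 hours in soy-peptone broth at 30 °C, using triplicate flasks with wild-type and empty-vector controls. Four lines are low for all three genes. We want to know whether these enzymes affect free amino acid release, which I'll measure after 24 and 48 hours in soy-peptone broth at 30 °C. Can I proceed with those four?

A knockdown measurement describes the conditions in which the RNA was collected. That causes trouble when lines are picked in culture and then tested somewhere else, such as a living host, where silenced genes can recover. Your expression data and amino acid assay share the same broth, temperature and sampling times, so your screen is sufficient. Go ahead with the four lines.

1. Grow them beside wild type and the empty-vector strain, with at least three independent flasks each.
2. At both planned times, measure free amino acids in the supernatant, using uninoculated broth as the starting value. Record dry biomass so that you can recognize an effect of poor growth.
3. Save some mycelium from those flasks for routine confirmation of the three transcripts against wild type from the same harvest.
4. Assay total aminopeptidase activity if practical, since activity may fall less than the RNA does.

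If the independent lines agree and the empty-vector strain resembles wild type, you can attribute a change in amino acid release in this broth to the knockdown.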